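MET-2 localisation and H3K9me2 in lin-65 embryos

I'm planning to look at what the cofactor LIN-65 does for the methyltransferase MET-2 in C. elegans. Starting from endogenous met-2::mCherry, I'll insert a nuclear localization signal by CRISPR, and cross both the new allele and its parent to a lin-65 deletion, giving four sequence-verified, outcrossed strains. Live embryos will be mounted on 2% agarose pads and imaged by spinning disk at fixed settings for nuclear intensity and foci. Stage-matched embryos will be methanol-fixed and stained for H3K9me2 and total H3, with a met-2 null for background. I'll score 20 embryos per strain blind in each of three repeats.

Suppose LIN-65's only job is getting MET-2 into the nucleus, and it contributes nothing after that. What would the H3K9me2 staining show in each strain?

If this experiment misled you despite clean controls, the likeliest hidden step would be the added signal changing MET-2's activity. Imaging shows where the enzyme is, and the null defines background, but neither measures catalysis. A seriously impaired enzyme would show up as low H3K9me2 in your NLS strain with intact lin-65. A hyperactive one could escape notice if methylation were already near its ceiling, and might exaggerate rescue. That would take a substantial activity gain from a short targeting peptide, which is unlikely if it sits away from the SET domain.

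The signal might also import MET-2 too weakly without LIN-65. Your nuclear intensity measurements test that directly, so incomplete import should not be mistaken for a second LIN-65 function.

Under your supposition, parental met-2::mCherry should show normal H3K9me2 relative to H3. The NLS version with intact lin-65 should look similar, perhaps somewhat higher in the earliest embryos because MET-2 enters nuclei sooner. The parental allele with the lin-65 deletion should be strongly reduced, towards the met-2 null, with any residual signal reflecting LIN-65-independent entry. The NLS allele with the deletion should be restored to roughly the level of the NLS strain with intact lin-65, provided nuclear MET-2 is comparably restored.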